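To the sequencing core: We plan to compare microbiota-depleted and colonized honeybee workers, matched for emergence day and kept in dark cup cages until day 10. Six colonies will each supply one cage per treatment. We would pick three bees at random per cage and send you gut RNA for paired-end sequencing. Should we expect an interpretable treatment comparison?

Thanks for the outline. You are matching animals by age, and animals of equal age can be at different points in maturation. An uneven mix can then pass for a treatment effect, provided that maturation strongly affects the tissue measured.

Your cages may well contain both nurse-like and forager-like workers by day 10. In the brain, that distinction involves hundreds of genes, so for a brain project we would ask you to classify bees by cuticular hydrocarbons before selecting samples. You are sending gut, however, where very few genes differ between the states.

You can therefore expect a broad difference between your groups to reflect colonization, though we can't promise its size. Keep the random selection, spread both treatments across extraction batches, and analyse as usual, with cage nested in colony.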